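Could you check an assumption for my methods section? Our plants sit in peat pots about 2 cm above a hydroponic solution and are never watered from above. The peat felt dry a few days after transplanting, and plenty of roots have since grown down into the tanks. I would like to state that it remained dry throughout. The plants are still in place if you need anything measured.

Inspect the roots without lifting the pots, then measure the peat again. Even three roots clinging together can wick solution across your gap and keep once-dry peat above 70% water by volume. Pots lacking that connection may stay dry.

Sort pots by whether roots miss the solution, enter separately, or form a continuous wet bundle. Oven-dry peat from each group, taking percent water as 100 × grams lost / pot volume in cubic centimetres. Report each group's frequency and measured moisture, since evidence for the 70% figure is limited.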